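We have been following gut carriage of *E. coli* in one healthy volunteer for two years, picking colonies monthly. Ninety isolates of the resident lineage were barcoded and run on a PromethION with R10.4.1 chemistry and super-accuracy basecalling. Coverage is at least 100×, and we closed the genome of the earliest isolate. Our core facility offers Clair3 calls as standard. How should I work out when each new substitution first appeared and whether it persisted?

Ask for the alignments too, because your main need is a second caller. In precise haploid mode, Clair3 can classify a real substitution as heterozygous and omit it. If that happens in some months, the mutation seems to come and go. If it happens in every carrier, no amount of revisiting Clair3's positions will reveal it.

Begin by mapping everything to your earliest genome. Send a few isolates for Illumina sequencing and compare them with both mapped and assembled nanopore results, as the better route depends on the organism. Bear in mind that sharing a caller with the Illumina pipeline can flatter either route.

Have the core use the matching Clair3 model with `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, and run BCFtools yourself on those alignments. Plot each program's quality scores to set separate thresholds, and try 0.8 for allele frequency. Demanding quality 30 and frequency 0.9 would cost real mutations.

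Next, make one list of every position either program found in any month. Count bases at those positions in all ninety isolates. Accept a base when it clearly dominates both strands, and use N otherwise.

Where the programs differ, repeat Clair3 with the haploid setting off. Reinstate a heterozygous call only if BCFtools and the reads confirm it, because wholesale acceptance would fill your timeline with false mutations.

Leave repeats in wherever reads align uniquely at the usual depth. If recombination is plausible, run Gubbins on each call set and check that it removes comparable regions.

Finally, compare the actual alleles and build a tree per caller. Leave conflicting branches open, and examine marginal sublineages in polished assemblies.

The omission is documented only for a few Enterobacterales and one Clair3 version, and this remedy has not been benchmarked. Your Illumina subset will help test it and expose shared basecalling errors. Do not apply it to mixed plate sweeps.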